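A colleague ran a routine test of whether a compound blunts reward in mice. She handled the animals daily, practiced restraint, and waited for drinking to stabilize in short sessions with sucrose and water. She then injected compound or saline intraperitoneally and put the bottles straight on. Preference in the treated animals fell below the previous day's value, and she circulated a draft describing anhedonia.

The draft may credit the compound with something the injection did. Mice unused to injections can drink extra water even after saline, despite thorough handling. Because preference is 100 × sucrose / (sucrose + water), it then falls although they drink as much sucrose as ever.

She should plot the two drip-corrected volumes separately. If water rose in both groups while sucrose held steady, the claim is unsupported and the test needs repeating.

For the repeat, she should establish uninjected ranges over three or four sessions, then inject saline immediately before testing every day until the drug day. Alternate-day practice can leave the response in place, with misleadingly normal drinking in between. Water intake on injected days is what tells her when to proceed. Three successive sessions with water and preference back in range is a sensible, though unvalidated, threshold. The last saline sessions become the baseline, and a saline group stays in the final comparison. Support for this approach comes only from male mice under narrow conditions, so she should track her own animals' response.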